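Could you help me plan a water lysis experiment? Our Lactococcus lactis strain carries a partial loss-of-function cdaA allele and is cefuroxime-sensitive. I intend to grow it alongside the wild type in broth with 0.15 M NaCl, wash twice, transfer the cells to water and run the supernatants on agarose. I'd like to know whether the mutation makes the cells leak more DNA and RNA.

Keeping a weak strain salted until harvest is common practice, but here it will understate the defect. Salt-grown cells of this type resist water better even after both washes, so your mutant could pass for normal.

Change the growth step. Make glucose-yeast extract broth from 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter. Add your 0.15 M NaCl only to a separate rescue control. Take mutant and wild type to an OD600 around 0.5 in the unsalted broth, then wash and shock them as planned.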